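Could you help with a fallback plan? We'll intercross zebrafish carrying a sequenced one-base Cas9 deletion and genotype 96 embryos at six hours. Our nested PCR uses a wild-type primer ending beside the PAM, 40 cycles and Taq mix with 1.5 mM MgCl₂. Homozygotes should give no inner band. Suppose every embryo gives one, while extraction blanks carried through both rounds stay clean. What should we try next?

Most people would blame contamination, but clean blanks would make that unlikely. I'd look at how much you are asking of one missing base, which has to turn a reaction completely off. Small disabling changes commonly leave a little activity, and a powerful readout can make that little look like the full amount. Yeast researchers meet this when a potent enzyme and its "inactive" mutant both stop growth at high expression, probably because the mutant still works slightly and there is so much of it.

Your weakened activity is priming on the deleted allele, and your overexpression is forty cycles on already amplified template. I suspect that homozygotes would give bands, and you might wrongly decide that they die early.

Taq can amplify one-base indels at 1.5 mM MgCl₂. Results vary between labs, especially on whether hotter annealing is enough, so check at your locus. Sequence first-round products to find a homozygote, and run it beside wild type on an annealing gradient. Heat can suffice in ordinary mix at 16–30 cycles. In parallel, use magnesium-free buffer with 200 µM dNTPs and 0.5–1 ng template per 25 µl, and titrate MgCl₂ from 0.75 to 1.5 mM. Step finely through 0.8–1.0 mM, the narrow range that works at mouse loci. Rescreen under conditions where wild type amplifies three times out of three and the homozygote never does.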